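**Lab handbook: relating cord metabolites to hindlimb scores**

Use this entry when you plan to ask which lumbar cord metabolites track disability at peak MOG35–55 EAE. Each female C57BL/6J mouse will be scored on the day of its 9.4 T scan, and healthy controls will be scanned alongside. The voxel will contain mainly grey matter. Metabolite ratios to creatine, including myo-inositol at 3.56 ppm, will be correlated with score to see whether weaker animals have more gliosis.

1. **Put glycine in the basis set with myo-inositol.** They overlap at 3.56 ppm, and glycine relative to creatine is roughly four times higher here than in brain. Fitted glycine gains about 30% at peak EAE, so leaving it out risks correlating disability with a mislabelled signal.

2. **Quantify at a 14 ms echo time.** Both compounds can be fitted there in healthy cord. A 30 ms scan can support the glycine assignment, but it loses reliable myo-inositol estimates and cannot rule out a rise in them.

3. **Start with a 0.2 to 4.2 ppm fit and reject estimates with a fit standard deviation above 15%.** This window includes the 4.06 ppm myo-inositol resonance. These choices work, though they have not been shown to beat others.

4. **Count rejections by group and score.** Expect myo-inositol to fail in most EAE mice. A correlation among the few remaining animals may be unrepresentative, and a null result does not show stability. The 4.06 ppm signal cannot fill the gap, being weak and next to lactate, which seems to increase in EAE.

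5. **Refit both groups without glycine.** Compare residuals, then check how strongly the two estimates correlate in the full fit. Flat residuals can coexist with a poor separation.

6. **Choose the variable before looking at its relation to disability.** If glycine improves the fit and is reliable and separable in both groups, use it and call its increase probably glycine, since additional myo-inositol could be partly included. Otherwise, or if you have only peak areas, use glycine plus myo-inositol.

7. **Run a rank correlation with score within the EAE group.** Including controls could make a simple group difference look like a severity gradient.

8. **Report the association under the name chosen in step 6.** Gliosis occurs in EAE, but this peak cannot establish it. Assay the tissue if you need each metabolite's contribution, and use glial staining to decide whether weaker mice have more gliosis.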